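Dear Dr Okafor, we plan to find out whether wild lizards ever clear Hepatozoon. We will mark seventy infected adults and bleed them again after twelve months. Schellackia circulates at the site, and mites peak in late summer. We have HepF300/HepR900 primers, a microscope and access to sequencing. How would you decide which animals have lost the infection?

Dear colleague,

You will be interpreting the disappearance of one sequence from a sample that may have gained another. Assays seldom recover all their targets equally, and a poorly recovered target can look absent. Single-cell RNA kits illustrate this: probes aimed at the very same gene can give enormously different counts, possibly because they bind unequally, so one supplies nearly everything.

In your tubes, Schellackia would supply nearly everything. It is a known peculiarity of HepF300/HepR900 that they prefer eimeriorinids in mixed infections, despite being designed for Hepatozoon. A lizard that keeps its Hepatozoon and acquires Schellackia can switch to a clean Schellackia trace. You would record a recovery that never happened.

Please count such a trace as leaving Hepatozoon undecided. I would run melt-curve qPCR on blood from both visits, at a uniform 10 ng/µl, verifying any second peak by sequencing. Hemogregarine-specific PCR is an alternative, and gamonts on a smear also rule out clearance of hemogregarines. Write "no longer detected" only when the independent molecular test is negative.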